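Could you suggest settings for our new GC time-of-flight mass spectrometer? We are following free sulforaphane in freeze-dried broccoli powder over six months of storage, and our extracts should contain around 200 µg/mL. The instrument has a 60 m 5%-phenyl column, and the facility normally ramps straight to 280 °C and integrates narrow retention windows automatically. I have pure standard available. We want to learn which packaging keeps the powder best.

Change the oven program first, since sulforaphane can break down within the column whatever detector follows it. Pause at 150 °C until elution finishes, allowing a long wait on 60 m. Use a 225 °C inlet, a 20:1 split and a 290 °C transfer line; cooling these further gains little.

Then run your standard and view m/z 113, for the product 3-butenyl isothiocyanate, without retention windows. They would hide the broad hump just before sulforaphane that signals column damage. Its extent is poorly documented across instruments, so compare the facility's ramp with the paused program yourself.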